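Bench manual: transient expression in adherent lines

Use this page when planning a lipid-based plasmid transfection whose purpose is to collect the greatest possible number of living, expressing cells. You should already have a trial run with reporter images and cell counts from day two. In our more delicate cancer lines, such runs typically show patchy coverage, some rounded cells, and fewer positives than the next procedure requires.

1. Check that your question does not involve caspase activity. This procedure blocks caspases, because lipofection can cause extensive apoptosis even in antibiotic-free medium with serum.
2. **Pretreat with 100 µM Q-VD-OPh for 20 minutes.** Use 2 µL of 50 mM DMSO stock per mL of complete medium. Early protection can markedly increase both survival and the percentage expressing.
3. **Add the complexes and retain the inhibitor** for 48 hours, or until an earlier readout. Supplement replacement medium too, since death can develop well after delivery.
4. For longer cultures, wash twice at 48 hours and return to ordinary medium, as continued dosing is generally unnecessary over the next two days.
5. Test each new line in triplicate at 10, 30 and 100 µM, with matched DMSO and untransfected controls, and keep the lowest fully effective dose. Evidence is limited, and benefit in primary cells is unestablished.
6. Assess dye exclusion and fluorescence on floating and attached cells together, because the monolayer alone hides losses. Report yield as cell total × live fraction × expressing fraction of live cells.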